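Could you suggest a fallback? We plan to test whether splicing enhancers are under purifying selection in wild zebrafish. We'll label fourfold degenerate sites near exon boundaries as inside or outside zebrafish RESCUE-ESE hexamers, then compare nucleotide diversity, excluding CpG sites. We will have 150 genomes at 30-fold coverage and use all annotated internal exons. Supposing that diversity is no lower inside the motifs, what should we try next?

Most people would blame too few variants, but 150 deeply sequenced genomes across all internal exons should supply plenty.

I would question the labels, since your two classes exist only by virtue of a prediction. If a classifier has picked up something other than function, functional and neutral items get mixed on both sides and the contrast fades. Being trained on the right species doesn't prevent this.

The zebrafish hexamers are mostly C-rich and A-poor, unlike many verified enhancers. They also favour amino acids that are avoided near zebrafish boundaries, even though the trends there are very close to mammalian ones. Your control class will probably contain real enhancers, so you could wrongly conclude that selection ignores them. The effect on diversity is an inference, and some of the odd motifs may be functional.

Check the list now, before assigning sites. Divide it into motifs shared with human and the remainder, and compare both with coding sequence and verified enhancers for base composition. Obtain motif-free slopes of amino acid frequency over codons 2 to 34 from each boundary. Rank-correlate them with each amino acid's representation in the list, where a positive value is the warning sign. Do the same for the human list and the 34 shared hexamers, neither yet established in fish. Relabel your sites with each set that gives a negative value, and analyse the C-rich motifs as a separate class.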